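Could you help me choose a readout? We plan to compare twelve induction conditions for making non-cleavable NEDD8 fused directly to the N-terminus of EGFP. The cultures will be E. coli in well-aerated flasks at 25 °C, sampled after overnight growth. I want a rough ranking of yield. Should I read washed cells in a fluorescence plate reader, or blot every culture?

The usual concern is that dense cultures lack the oxygen GFP needs to mature, but your aeration covers that.

More interesting is that you would be counting molecules by their glow when another domain sits hard against the fluorophore. Such a junction can suppress fluorescence, probably by disturbing folding or maturation, so that plentiful protein looks scarce. In mammalian cells this very design is nearly dark, and following it by fluorescence calls for a spacer of about eight residues and a check of brightness per unit of protein.

That loss depends on the host, however, and in E. coli the direct fusion is fully bright. Use the plate reader and keep your construct. Resuspend the washed cells in equal volumes, dilute into the instrument's linear range, subtract the background of cells without the plasmid, and rank the conditions by fluorescence per millilitre of culture.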